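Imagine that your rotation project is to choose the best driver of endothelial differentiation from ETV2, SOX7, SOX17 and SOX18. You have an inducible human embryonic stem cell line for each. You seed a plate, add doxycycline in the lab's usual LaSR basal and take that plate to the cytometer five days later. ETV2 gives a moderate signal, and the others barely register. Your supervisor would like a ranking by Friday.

What you can tell her on Friday is how they rank on that plate. Had you split the SOX17 cells thinly, you might have seen roughly ten times the VE-cadherin positivity, with no growth factor added. Had you fed ETV2 plain DMEM/F12, you might have tripled its score.

So give every factor six conditions. Use three media, namely LaSR basal, mTeSR and insulin-free plain DMEM/F12, and run each with and without a passage. Match the growth factors and maintenance history throughout. Begin near 10% confluence, with crowded wells for comparison, because ETV2 can do very well when dense.

For the passage, lift the cells with Accutase on day 2 and put about 18,000 per square centimeter onto laminin-511 fragment. Include 5 µM Y-27632 and keep the doxycycline on. Try a density on either side, and carry uninduced wells too.

Those comparisons matter most. Afterward, see whether four or five days of induction beats three in the passaged cells, and titrate doxycycline, remembering that SOX17 needs at least 500 ng/mL for full effect. Next, try FGF2 at 25 ng/mL from day 2, chiefly to bring up CD31. Then compare cells maintained in E8 with those from TeSR.

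Read CD31, CD34 and VE-cadherin individually, because they can disagree. Count cells as well. Multiply the harvest by the positive fraction, then divide by the product of starting cells and the fraction you replated. That is your yield.

Will passaging rescue SOX7 or SOX18? You must find out, because the evidence is thin beyond one SOX17 line. Repeat your winners in another line, and ask whether they take up acetylated LDL, form tubes and raise ICAM1 after TNF-α. If a factor is expressed and fails throughout, you may let it go.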